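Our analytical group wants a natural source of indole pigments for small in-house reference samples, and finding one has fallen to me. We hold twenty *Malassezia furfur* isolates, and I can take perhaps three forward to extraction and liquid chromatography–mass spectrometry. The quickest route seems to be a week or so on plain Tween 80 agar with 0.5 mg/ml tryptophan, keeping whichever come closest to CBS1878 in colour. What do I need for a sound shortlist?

I should screen on minimal agar or peptone-free modified Dixon agar. Tween 80 agar could cost me a useful source: CBS14141 looks weak on it at up to 0.5 mg/ml tryptophan but browns dose-dependently on both alternatives. CBS1878 browns on all three and would hide the problem. Paleness on Tween 80 agar alone leaves an isolate unclassified.

I'll take minimal agar, with 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20, 4 g ox bile and 20 g agar per litre, and no ammonium. I'll test 0.1, 0.25 and 0.5 mg/ml L-tryptophan at 30 °C, scoring colonies and agar against each isolate's tryptophan-free plate on days 4 and 8.

Is this certain to find my best source? I can rely on it to reveal browning that Tween 80 agar understates in CBS14141. It is not established that it reveals every producer, or that darker means more indoles. I'll therefore analyse the shortlisted cultures, grown with and without tryptophan, and keep the isolate that yields the compounds we need.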